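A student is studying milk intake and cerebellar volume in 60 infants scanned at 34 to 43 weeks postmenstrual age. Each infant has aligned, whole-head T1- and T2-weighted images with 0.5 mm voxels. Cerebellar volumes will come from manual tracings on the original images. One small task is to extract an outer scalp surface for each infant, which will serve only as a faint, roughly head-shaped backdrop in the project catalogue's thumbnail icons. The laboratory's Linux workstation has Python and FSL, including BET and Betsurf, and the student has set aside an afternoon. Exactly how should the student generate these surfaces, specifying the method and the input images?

It helps to begin with how little this surface has to do. It needs to look like a head when faint and tiny. The cerebellar volumes come from separate tracings on the original images, so a scalp that is a few millimetres off cannot affect the finding about milk intake.

Now consider what the tools bring with them. BET finds an approximate brain surface, and Betsurf searches outward from it for the skull and scalp. Both carry assumptions from adult heads, and the standard pipeline includes registration to an adult template. A newborn's skull is very thin, so its inner and outer boundaries may be poorly separated. That would matter for an electrical model of the head, but you will discard those boundaries. The edge you need, where skin meets air, is clear at any age, and the registration can scale for a smaller head.

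The images have their own quirks. Grey and white matter contrast is roughly reversed in newborns, but this lies well inside the outline. Younger infants have less bright scalp fat, which could pull the surface slightly inward, though hardly enough to see in an icon. Foam padding gives almost no signal. Your two scans are already aligned and cover the whole head, which is what Betsurf expects, so there is no reason to omit either.

Finally, small voxels increase computing time, but a loop can process several infants at once without supervision. Writing a custom infant segmentation or editing meshes would spend your afternoon on detail nobody will see.

Use standard BET with Betsurf on both whole-head images. For each infant, run "bet T1.nii.gz out -A2 T2.nii.gz" with a unique output name, and render the resulting outskin mesh as the backdrop. This is very likely to be good enough for your thumbnails.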